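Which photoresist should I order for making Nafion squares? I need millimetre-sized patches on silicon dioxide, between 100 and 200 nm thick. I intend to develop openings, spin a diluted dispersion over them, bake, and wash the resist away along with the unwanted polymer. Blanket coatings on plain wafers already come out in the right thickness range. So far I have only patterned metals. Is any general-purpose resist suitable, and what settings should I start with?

Order one that gives 15–20 µm, such as AZ 4620. That is around a hundred times your final film.

Metal experience suggests that 1–2 µm is plenty. However, wet depth is roughly dry thickness divided by solids volume fraction. At 0.3% by volume, your patches represent some 30–70 µm of liquid. The likely benefit of tall walls is that they break the surface while the dispersion still flows, so each square dries alone. Low walls encourage one connected skin that can rip on removal.

Add five parts isopropanol to one part 5% Nafion, spin for 3–10 seconds at 750–1000 rpm, and give it 20 minutes at 120 °C in a convection oven. Expect about 60–420 nm.

Work out the stripping solvent, time and agitation on a baked scrap carrying your smallest squares. Check their thickness, rims and survival, as your blanket calibration may not transfer. Should film span the walls, apply less before considering thinner resist.

The evidence is one lab's practice with features of a millimetre or more, and the minimum workable resist thickness is unknown.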